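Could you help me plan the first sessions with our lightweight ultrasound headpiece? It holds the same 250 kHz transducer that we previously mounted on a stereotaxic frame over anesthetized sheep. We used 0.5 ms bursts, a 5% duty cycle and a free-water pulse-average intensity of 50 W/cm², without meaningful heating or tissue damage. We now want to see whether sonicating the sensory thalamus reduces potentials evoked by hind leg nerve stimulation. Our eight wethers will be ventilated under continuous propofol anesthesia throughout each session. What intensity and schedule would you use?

Keep your established intensity for all eight animals. Settings carried over from anesthesia become a problem when sheep are sonicated awake, because they may shake their heads or move abruptly even though the exposure does no damage. That calls for individual reductions. Your wethers remain under propofol throughout, so this concern does not apply, and a lower dose could cost you signal.

1. Calibrate the transducer in its new holder with a hydrophone. Confirm that the holder leaves the beam unobstructed and preserves the distance to the target.

2. Document the exposure. Multiplying 50 W/cm² by a skull transmission of about 0.26 gives an in situ pulse-average intensity of 13 W/cm². Multiplying again by 0.05 gives a temporal average of 0.65 W/cm². Report both as estimates, since skulls vary.

3. Aim at the thalamus opposite the stimulated leg, using each animal's images. Clip the wool and couple the transducer without trapped air.

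4. Let anesthesia stabilize, then keep the infusion, ventilation and body temperature steady. Drift can change evoked potentials and imitate suppression.

5. Randomize the order of on-target, off-target and no-ultrasound runs. Use the same intensity for both ultrasound conditions and identical nerve stimulation in all three.

6. Record a baseline, sonicate for your established duration, and continue recording through recovery. Wait for the response to return to baseline before starting another run, and reject artifacts by rules fixed in advance.

7. Average equal numbers of sweeps in each period. Calculate percentage change as 100 × (amplitude − baseline amplitude) / baseline amplitude, and compare conditions within animals, treating the sheep as the unit of analysis.

A reversible reduction that appears with thalamic targeting and is absent from both controls would support suppression. You can schedule the sessions as soon as the holder passes calibration.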